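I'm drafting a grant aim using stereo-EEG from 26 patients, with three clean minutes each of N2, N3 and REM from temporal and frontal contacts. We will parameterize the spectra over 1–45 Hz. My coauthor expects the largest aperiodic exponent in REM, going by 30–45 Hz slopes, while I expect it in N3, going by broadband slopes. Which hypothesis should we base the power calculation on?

Intracranial spectra bend, and these sleep stages mainly move the bend while leaving the exponent beyond it almost unchanged. Straight slopes partly reflect that movement, so neither ranking should be expected once you model it. Fit log10 P(f) = b − log10(k + f^χ), allowing for peaks, and power your aim on the knee frequency, k^(1/χ). Hypothesize that it is much lower in N3 than in N2 or REM, with similar χ throughout. That similarity is still provisional, so choose an equivalence margin now and test it in your patients.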